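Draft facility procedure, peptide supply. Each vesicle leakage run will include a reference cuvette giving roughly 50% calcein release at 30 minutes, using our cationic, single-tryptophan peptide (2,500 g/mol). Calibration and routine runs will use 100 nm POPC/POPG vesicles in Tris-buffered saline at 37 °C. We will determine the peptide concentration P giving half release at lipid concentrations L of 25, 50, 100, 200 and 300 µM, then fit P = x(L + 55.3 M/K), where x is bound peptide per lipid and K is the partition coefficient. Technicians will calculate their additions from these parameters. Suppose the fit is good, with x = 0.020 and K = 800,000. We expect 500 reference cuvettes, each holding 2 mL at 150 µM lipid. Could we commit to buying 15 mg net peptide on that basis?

The fitted parameters give 55.3 M divided by 800,000, or about 69 µM, for the partition term. At 150 µM lipid, P is therefore 0.020 × 219 µM, or 4.4 µM. The 500 cuvettes total one litre, which at 2,500 g/mol requires about 11 mg. An order of 15 mg leaves 4 mg spare, provided the calibration carries over to routine use.

A cationic peptide binding to anionic vesicles does not have a true constant K, because bound peptide progressively neutralizes the surface. However, every calibration point is taken at the same release, and so at approximately the same surface loading, and the reference cuvette sits at that loading too. An apparent K is adequate for this purpose. Correlation between x and K is similarly harmless, since 150 µM lies between measured concentrations and the dose is an interpolation on a good fit.

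A change in lipid composition, salt or temperature could shift the dose, but calibration and routine runs share all three. Adsorption to cuvette walls could consume peptide, yet the calibration measures total peptide added, so comparable losses are already included. A steep release curve could make the reference drift from 50% between vesicle batches, but that same steepness means a small dose adjustment would restore it.

The remaining question is whether a milligram means the same thing in the calibration and in the order. Counterions and water add to the weight of the powder, but the purchase is specified as net peptide. Even if the calibration stock had been made up by gross weight, the calculated need would err on the high side. Such a mismatch could affect the technicians' additions, though it would not cause a shortage.

With high confidence, 15 mg net is enough, with a reasonable allowance for handling losses and repeats. Commit to the purchase, and set both calibration and routine stock concentrations by tryptophan absorbance at 280 nm.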